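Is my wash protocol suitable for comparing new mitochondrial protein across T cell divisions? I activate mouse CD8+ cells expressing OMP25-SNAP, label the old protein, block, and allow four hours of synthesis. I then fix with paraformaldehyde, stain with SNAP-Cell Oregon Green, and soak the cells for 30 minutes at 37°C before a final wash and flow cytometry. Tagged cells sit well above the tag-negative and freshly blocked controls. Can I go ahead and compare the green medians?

A result rushed through without that soak could count free dye as new protein. There is a reason to skip it in live activated T cells: mitophagy keeps removing label at 37°C, so cells with fast turnover appear to synthesize less. Those samples need cold washes and an immediate reading.

Your cells, however, were fixed before the green dye went on, so they cannot deliver labeled protein to lysosomes. Keep your usual washout. Subtract the matching tag-negative median from each division's median and compare the values as planned.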